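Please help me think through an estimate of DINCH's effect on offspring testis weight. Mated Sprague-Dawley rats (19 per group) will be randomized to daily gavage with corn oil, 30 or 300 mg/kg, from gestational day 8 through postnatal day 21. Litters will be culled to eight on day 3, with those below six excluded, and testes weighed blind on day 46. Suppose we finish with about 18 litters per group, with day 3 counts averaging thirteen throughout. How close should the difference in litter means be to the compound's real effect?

Randomization makes the dams comparable at the outset, and all groups share the corn oil, gavage and handling. The question is whether anything after dosing begins makes the measured offspring differ for another reason.

Excluding small litters could do so if DINCH killed pups and the most affected litters were thereby removed. Here, however, only about one litter per group is lost, and day 3 counts average thirteen throughout, giving no sign of selective loss. Even if an omitted litter differed from the rest by 20%, its absence would move the group mean by only about 1%, with some of that probably shared by controls.

Culling could also conceal an effect if treated litters began smaller or the weakest pups were preferentially removed. Equal starting counts mean that culling intensity and early competition for milk are similar, so with pups chosen at random within sex, its influence should cancel.

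Testes are growing quickly on day 46, so lower body weight or delayed maturation could reduce their weight. Either would be part of the compound's real effect, although body weight should be reported alongside to help interpret it.

The difference in litter means should therefore be an essentially unbiased estimate of the effect of this maternal dosing regimen, limited mainly by sampling error. Assuming a rough between-litter coefficient of variation of 8–10%, eighteen litters per group give a standard error near 3% of control weight. The estimate should usually fall within about 5–7 percentage points of the true effect.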